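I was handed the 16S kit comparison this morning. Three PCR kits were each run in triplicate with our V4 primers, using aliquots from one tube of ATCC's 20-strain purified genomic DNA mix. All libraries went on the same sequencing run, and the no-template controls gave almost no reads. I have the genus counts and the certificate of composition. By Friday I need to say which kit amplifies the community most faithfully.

Can I simply rank these against the certificate? I would hesitate if I were comparing extractions of ATCC's whole-cell mix. That preparation can give around five times the stated Bacillus share even with good methods. I would then need another supplier's cells to tell a product effect from a kit effect.

But our tube holds purified DNA. Nobody here lysed cells, so the behavior of a cell preparation cannot enter these counts. Errors from amplification onward are exactly what this standard measures, and the usual ranking is appropriate.

I will multiply each genome fraction by its 16S copy number, normalize the products, and sum by genus. For every replicate, I will calculate observed-to-expected ratios and Bray-Curtis dissimilarity, treating 1.5-fold agreement as a loose guide. If Cutibacterium is scarce throughout, I will look at the shared V4 primers, which amplify it poorly.

Then I will recommend the kit with the lowest dissimilarity, provided its lead exceeds the scatter among replicates. Cost can settle a tie.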